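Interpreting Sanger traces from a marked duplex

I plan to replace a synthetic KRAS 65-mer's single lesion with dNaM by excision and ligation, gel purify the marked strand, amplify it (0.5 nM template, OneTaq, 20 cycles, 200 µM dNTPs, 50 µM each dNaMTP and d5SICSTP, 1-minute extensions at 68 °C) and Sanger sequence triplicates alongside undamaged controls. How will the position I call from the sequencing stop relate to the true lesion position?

Your call depends on the marker staying at the excision site through PCR. The main thing that could erase it is replacement of dNaM–d5SICS by a natural pair, since those copies would amplify well and read through. However, OneTaq copies this pair well with both unnatural triphosphates supplied, typically retaining roughly 99% or more per doubling. Starting at 0.5 nM, you will probably get only about ten actual doublings before reagents become limiting. That suggests roughly 90% retention, or about 80% even over twenty. Losing half the marker in ten doublings would take about 7% loss each time, which is unlikely here. Modest loss adds weak peaks beyond the stop without moving it.

The other consideration is reading the last peak correctly. With only natural nucleotides and their terminators, the sequencing polymerase stalls at the unnatural base, and may add a stray terminal base there. On a 65-mer, the stop could also fall within the poorly resolved start of the read. Your undamaged controls will show whether that region is readable and provide the alignment, and a tailed PCR primer can add distance if needed.

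You should expect the stop to identify the true lesion position, with no systematic shift from amplification. Call the first position after the last normal, correctly aligned peak, in the direction of the read, and convert it to the original strand's numbering. Reads from opposite directions should bracket that same nucleotide, while the undamaged controls continue through it.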